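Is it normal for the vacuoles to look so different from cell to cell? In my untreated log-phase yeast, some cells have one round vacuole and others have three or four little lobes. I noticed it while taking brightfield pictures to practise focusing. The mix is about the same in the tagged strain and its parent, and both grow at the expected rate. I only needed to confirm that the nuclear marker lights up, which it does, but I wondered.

Yes, that's completely normal. Log-phase yeast usually have anywhere from one round vacuole to several lobes, because vacuoles continually fuse and divide, and some of that material is passed to the bud during each cell cycle. Your picture catches each cell at a different moment, and the focal plane also affects how many lobes you see.

With the same mix in the parent and normal growth in both strains, there's no sign that the tag is causing trouble. Your nuclear marker lights up, so you've confirmed what you needed and can carry on.

For future pictures, keep the culture density similar and mount cells in their own medium. Water or starvation tends to give one large vacuole, while high salt splits it up. A large vacuole can also push the nucleus to one side, so an off-centre nuclear signal is nothing to worry about.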